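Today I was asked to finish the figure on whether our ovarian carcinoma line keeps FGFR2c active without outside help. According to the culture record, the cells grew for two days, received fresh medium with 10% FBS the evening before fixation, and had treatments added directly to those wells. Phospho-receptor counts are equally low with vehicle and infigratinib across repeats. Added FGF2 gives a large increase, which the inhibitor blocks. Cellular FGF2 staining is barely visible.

I should report the straightforward negative: these cells show no detectable autocrine FGFR2c activation under their normal growth conditions.

I would hesitate if they had been starved overnight. Withdrawing serum can lower endogenous FGF2 enough to conceal a loop, even while the added-ligand control looks perfect. That isn't universal, as other labs find FGF signaling that continues without serum in other cells. With starved samples, I would have to check by comparing ligand and phosphorylation at both serum levels.

But the record puts these cells in 10% FBS right up to fixation. There was no serum withdrawal to suppress their FGF2, so the faint staining reflects how they ordinarily grow. The controls show that the receptor responds, the assay detects it and the inhibitor works. Nothing here calls for another culture condition.

I'll plot puncta per nucleus for all four treatments, put the FGF2 images beside the graph, and give the serum concentration in the legend. Then the figure can go out.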